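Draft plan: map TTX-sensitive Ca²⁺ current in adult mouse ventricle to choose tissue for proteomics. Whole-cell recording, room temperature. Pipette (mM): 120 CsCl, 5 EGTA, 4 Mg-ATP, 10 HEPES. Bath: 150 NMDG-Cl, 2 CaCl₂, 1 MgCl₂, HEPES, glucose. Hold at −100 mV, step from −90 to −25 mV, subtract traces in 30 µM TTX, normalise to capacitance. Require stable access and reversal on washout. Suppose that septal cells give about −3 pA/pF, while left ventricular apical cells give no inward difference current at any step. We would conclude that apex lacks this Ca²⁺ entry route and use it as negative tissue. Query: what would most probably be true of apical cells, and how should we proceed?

A TTX-sensitive calcium current in sodium-free solution most plausibly passes through sodium channels, although the exact channel identity is not settled. Apical myocytes certainly have sodium channels, and 30 µM TTX blocks most of even the resistant cardiac isoform. Complete absence of the route would therefore surprise me.

Could the protocol simply miss it? Holding at −100 mV should leave substantial availability, and your steps cover the expected activation range. Stable access and washout make drift unlikely, while subtraction should remove most L-type current.

However, subtraction reports the net flow of every ion through the blocked channels. You have 120 mM caesium inside, facing essentially impermeant NMDG and only 2 mM calcium outside. Caesium permeates sodium channels poorly, but so does calcium, and caesium is sixty times more abundant. Outward caesium current could therefore offset real calcium entry, with TTX removing both. The septal signal shows that inward flow can win in these solutions, but a regional difference in relative permeability, or in residual internal sodium, could shift that balance. Exact cancellation at every voltage is unlikely, so masking would predict an outward difference current at your most positive steps.

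My expectation is that apical cells do have this entry route, possibly hidden by outward monovalent current. I am moderately confident of its presence and less sure of the masking mechanism. Before assigning tissue, repeat both regions with NMDG replacing pipette caesium, allowing full dialysis, and check that any inward difference current grows with external calcium. Do not use apex as the proteomic negative unless it stays silent under those conditions.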